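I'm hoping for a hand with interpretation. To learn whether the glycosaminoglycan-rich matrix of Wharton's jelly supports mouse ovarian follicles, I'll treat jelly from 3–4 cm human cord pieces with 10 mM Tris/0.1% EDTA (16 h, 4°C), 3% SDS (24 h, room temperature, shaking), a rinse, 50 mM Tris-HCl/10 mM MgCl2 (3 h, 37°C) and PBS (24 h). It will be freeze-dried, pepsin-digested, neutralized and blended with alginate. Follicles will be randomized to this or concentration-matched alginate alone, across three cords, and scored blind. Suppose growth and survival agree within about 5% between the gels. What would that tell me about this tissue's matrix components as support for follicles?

If I concluded that this matrix does nothing for follicles and was wrong, where would the error have entered? Matched alginate, randomization and three cords make the comparison fair, but none shows what is left in the material being added. Every cord could lose the same components and agree beautifully.

That takes me back to decellularization. The main glycosaminoglycan in Wharton's jelly is hyaluronan, which is water-soluble and largely held by entanglement and noncovalent interactions. Here it faces nearly three days of extraction, including hypotonic swelling and a day of shaking in 3% SDS, which disrupts the protein interactions retaining it. Sulfated proteoglycans and bound growth factors will also be extracted or denatured. Fibrillar collagen should survive much better. A modest loss wouldn't change the interpretation, but I expect most of the glycosaminoglycan to go, leaving mainly pepsin-digested collagen.

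Could residual SDS instead be cancelling a benefit? Carryover is plausible at this concentration, but substantial toxicity should reduce survival, and a near-exact cancellation for both outcomes seems less likely than depletion.

I'd read the result as showing that this processed, probably collagen-dominated residue adds little to alginate at the dose tested. It wouldn't show that the native glycosaminoglycan-rich matrix fails to support follicles. Before culturing, I'd compare native and processed jelly per unit of starting tissue for hyaluronan, sulfated glycosaminoglycans and collagen, and check residual SDS. Hyaluronan needs its own assay, because the usual DMMB assay misses it. If depletion is confirmed, I'd use a gentler preparation with verified retention or include a hyaluronan add-back group.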